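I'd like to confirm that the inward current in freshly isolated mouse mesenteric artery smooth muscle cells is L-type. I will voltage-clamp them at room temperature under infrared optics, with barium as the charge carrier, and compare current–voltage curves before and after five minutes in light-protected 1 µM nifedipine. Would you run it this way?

Yes. Nifedipine causes trouble in Fura-2 imaging of WI-38 fibroblasts, where it raises the Ca²⁺ signal on its own and pretreatment can mask the change. You will measure smooth muscle current directly under voltage clamp, without ultraviolet light, and the drug remains a standard test there.

Let the current stabilise, collect your control curve, apply fresh nifedipine and repeat the voltage steps. Include time-matched vehicle recordings to allow for rundown. Subtract the treated traces from the controls, and report the drug-sensitive component as L-type current.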